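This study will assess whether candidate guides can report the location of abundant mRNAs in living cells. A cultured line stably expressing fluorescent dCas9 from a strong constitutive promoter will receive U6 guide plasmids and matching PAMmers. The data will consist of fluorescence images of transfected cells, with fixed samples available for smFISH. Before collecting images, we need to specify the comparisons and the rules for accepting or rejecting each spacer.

A negative result with one guide cassette will not be grounds for rejection. In such cells, guide dose can limit dCas9 relocation, so a usable spacer can give no obvious cytoplasmic labeling. The benefit of extra cassettes is known for ACTB and GAPDH in CMV-dCas9-EGFP U2OS cells. Another dCas9 level or delivery method might change the requirement, so the pilot will test it directly.

1. Each spacer will be built as one cassette and as three or six tandem cassettes on a single plasmid with an mCherry marker. Six will not be presumed optimal.
2. Each version will have a non-targeting control of the same copy number, because extra guide might release dCas9 from nucleoli without target binding.
3. We will use the lowest workable dCas9 expression available, as unloaded protein only adds background. Any switch to inducible expression will retain the multi-cassette condition.
4. All conditions will receive PAMmer and 500 ng total plasmid per well of a 24-well plate. Imaging will take place at 24 hours with fixed settings.
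5. In mCherry-positive cells, we will measure mean cytoplasmic and nuclear fluorescence after background subtraction. We will report absolute cytoplasmic intensity and the ratio of cytoplasmic to nuclear intensity, summarized for each independent transfection.
6. Both measures will be compared with the copy-matched control. A shift that is equally large in the control will be classed as nonspecific.
7. Any labeling above control will be checked against smFISH for the same transcript.

If neither measure rises at any copy number, we will check delivery, PAMmer, spacer and dCas9 level. If one cassette gives adequate, smFISH-validated labeling above control, we will retain it and avoid further repetitive cloning. If only a tandem version meets that standard, we will adopt that version. A spacer will be redesigned only after added cassettes have also failed.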